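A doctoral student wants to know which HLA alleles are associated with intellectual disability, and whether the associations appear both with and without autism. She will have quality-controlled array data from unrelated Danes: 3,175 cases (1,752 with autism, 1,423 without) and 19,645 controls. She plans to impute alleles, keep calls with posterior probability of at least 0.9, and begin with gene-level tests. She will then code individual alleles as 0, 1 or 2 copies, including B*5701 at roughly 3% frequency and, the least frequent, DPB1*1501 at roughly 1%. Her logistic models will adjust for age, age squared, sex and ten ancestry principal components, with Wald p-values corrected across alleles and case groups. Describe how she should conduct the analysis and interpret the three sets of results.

Logistic regression estimates an odds ratio per allele copy, and its Wald test relies on having enough carriers among both cases and controls. Trouble arises when there are only a handful. Here, even the 1% allele should give roughly 28 copies in the smallest case group, 35 in the autism group, 64 in all cases and 390 in controls. That is adequate, so her Wald tests are suitable.

She should proceed as planned, running gene-level tests and then allele models for all cases, cases with autism and cases without, each against the controls. She should report counts, odds ratios, confidence intervals and corrected p-values.

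The combined analysis has most power for shared associations, but overlaps the subgroups and does not replicate them. Similar odds ratios in both subgroups, with intervals excluding 1, support an association with intellectual disability regardless of autism. Significance in only one does not establish a difference, so she should compare the two case groups directly before calling an allele subgroup-specific. Null results exclude only effects outside their intervals.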